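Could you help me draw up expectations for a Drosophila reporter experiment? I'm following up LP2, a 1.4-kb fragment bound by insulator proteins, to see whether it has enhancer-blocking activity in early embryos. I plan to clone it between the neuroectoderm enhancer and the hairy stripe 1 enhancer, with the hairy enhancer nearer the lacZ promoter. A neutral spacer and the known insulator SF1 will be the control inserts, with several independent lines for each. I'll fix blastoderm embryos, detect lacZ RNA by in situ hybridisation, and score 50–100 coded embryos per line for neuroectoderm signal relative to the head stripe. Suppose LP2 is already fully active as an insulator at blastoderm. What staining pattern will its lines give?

I'll start with the order along the construct: neuroectoderm enhancer, LP2, hairy stripe 1 enhancer, then the lacZ promoter. An enhancer blocker acts when it lies between an enhancer and its promoter. LP2 is in that position for the neuroectoderm enhancer only, so the hairy enhancer should keep its access. Both are active at blastoderm, which gives me an internal reference in each embryo.

Could the extra 1.4 kb weaken the distant enhancer just by moving it away? It might slightly, but these enhancers normally work over several kilobases, and spacing would have to remove most of the signal to resemble insulation. A neutral spacer of similar length measures that effect directly.

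I also wonder about the insertion site. Nearby chromatin could alter expression, or LP2 could pair with a neighbouring insulator and allow some bypass. That could give an odd line, but to change the overall pattern it would have to recur at most of the independent insertion sites. With a single test insert in the construct, I see no reason to expect that. General silencing would also dim the head stripe, so I could recognise it.

If LP2 is fully active, I expect its lines to show a strong anterior hairy stripe 1 band, with the two ventrolateral neuroectoderm stripes much weaker or absent. They should look broadly like the SF1 lines, while the spacer lines should show both the head stripe and clear longitudinal stripes. Some faint neuroectoderm staining and variation among lines would still be compatible with good blocking. In the scoring, most stained LP2 embryos should fall into the weak or absent neuroectoderm classes, with the head stripe preserved.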